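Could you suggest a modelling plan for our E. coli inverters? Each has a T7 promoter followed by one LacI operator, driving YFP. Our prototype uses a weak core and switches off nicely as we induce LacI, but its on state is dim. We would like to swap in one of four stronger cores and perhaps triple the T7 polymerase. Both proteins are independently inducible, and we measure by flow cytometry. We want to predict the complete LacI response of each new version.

Fit a competitive-binding model with an added leak proportional to polymerase level divided by the core's activation constant:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

Here T is polymerase and R is LacI. Maximum α, background β and exponent m are common to your polymerase. K_A describes the core, while K_R, n and δ describe LacI with this operator arrangement.

Your prototype probably looks tight because its x is small. A core with ten times the drive, combined with triple the polymerase, should leak about thirty times more above background, and extra LacI will not remove that. A model that decays to background, or to the prototype's floor, would promise a much better inverter than you will get.

Begin by calibrating T and R with a reporter expressed from each cassette. Also measure every assembled promoter in cells lacking polymerase. If an operator or junction has created a host promoter, redesign it or include its activity in β.

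Next, choose a reference core and titrate polymerase without LacI to estimate α, β, K_A and m. Let m vary, expecting something around 1.3.

Then titrate LacI at a fixed, fairly strong drive, so that the floor stands clear of background. Continue well into the plateau, and confirm from the calibration that LacI is still increasing. Fit K_R and n to the transition and calculate δ = (floor − β)/x.

For each remaining core, unrepressed output at subsaturating polymerase gives K_A. You can now calculate all the curves. The shared denominator already accounts for stronger cores needing more LacI.

Finally, test a very different core and the tripled polymerase level under saturating LacI. Floors minus β should share one line through the origin when plotted against x. Judge errors on a log scale. The leak term is empirical and less tested across polymerase levels, so keep this check, and refit the repression parameters if you change operator number or position.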